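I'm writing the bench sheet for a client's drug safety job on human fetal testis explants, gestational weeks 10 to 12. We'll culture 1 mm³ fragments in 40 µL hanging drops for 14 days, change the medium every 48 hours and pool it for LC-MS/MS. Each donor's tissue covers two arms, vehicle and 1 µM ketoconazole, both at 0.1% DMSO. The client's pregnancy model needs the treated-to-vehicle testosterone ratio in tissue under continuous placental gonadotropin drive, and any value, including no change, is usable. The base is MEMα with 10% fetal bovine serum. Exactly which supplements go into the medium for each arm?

If we follow both arms from dissection onward, they have the same donor, solvent, drop volume and feeding schedule, so the comparison is well matched. They also both lose the placenta. At weeks 10 to 12, Leydig cells are driven by hCG, and fetal bovine serum won't replace it. Without added hormone we could get a tidy ratio from two understimulated cultures, with nothing in the vehicle arm to tell us that it answered the wrong question for the client.

So we need hCG in both arms throughout. LH acts on the same receptor, but hCG is the hormone being modelled. About 0.1 IU/mL is a reasonable stimulating level on the scale of fetal exposure, which is far below maternal exposure. We might worry about desensitization over fourteen days, but fetal Leydig cells are relatively resistant to it, and continuous drive is the specification. Stimulation could also change how strongly 1 µM ketoconazole suppresses output, but any ratio is usable, so we have no reason to adjust the dose.

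Serum will bind some drug, which makes this a result at a nominal concentration, as is usual. Its own testosterone should be small beside the output of stimulated tissue in 40 µL, and its lipoproteins supply cholesterol, so we needn't add steroid precursors. Pooling gives us cumulative production over the same period in each arm. Ordinary nutrient supplements and antibacterials cover the remaining needs.

For both arms, supplement MEMα/10% serum with 0.1 IU/mL hCG, 1× insulin-transferrin-selenium, 1× nonessential amino acids, 2 mM L-glutamine, 2 mM sodium pyruvate, 100 U/mL penicillin and 100 µg/mL streptomycin. Add DMSO alone to vehicle and 1 µM ketoconazole to treated, both at 0.1% DMSO. Include fresh hCG at plating and every change. We can be confident hCG is required, though its exact concentration is our best estimate.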